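A marine ecologist would expect water sampled from merchant ships to warm along with the surrounding ocean. Yet decades of such records can show no warming at all. Routes may gradually move across temperature gradients that outweigh the climate trend.

Similarly, a lung-capacity reference that pools ancestry groups declines unexpectedly slowly in old age. The likely reason is that groups with larger volumes make up more of its oldest subjects. Both trends seem to absorb a change in where, or whom, the data come from.

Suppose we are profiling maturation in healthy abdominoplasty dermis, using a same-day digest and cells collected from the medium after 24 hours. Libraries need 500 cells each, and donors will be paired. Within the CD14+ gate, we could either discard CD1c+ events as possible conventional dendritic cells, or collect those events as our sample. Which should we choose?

Emigration sets our route, and the CD14+ subsets are our ancestry groups. Under a broad gate, the subset that leaves more readily gains weight, making its traits look acquired. Narrowing the gate helps only if we keep the subset present at both times. In dermis, CD14+ emigrants can be essentially all CD1c+, with CD1c− macrophages remaining behind. Discarding CD1c+ events would then throw away the very cells we want, so collect them.

1. Gate live, single CD45+HLA-DR+CD3−CD19− cells, excluding autofluorescent and XCR1+ events.
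2. Since reports from other groups are mixed, digest some dermis after migration and verify that CD1c− cells stay there and seldom emigrate.
3. Set fluorescence-minus-one boundaries separately for digest and emigrants.
4. Sort CD14+CD1c+ cells from both, including those dim for CD1c.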